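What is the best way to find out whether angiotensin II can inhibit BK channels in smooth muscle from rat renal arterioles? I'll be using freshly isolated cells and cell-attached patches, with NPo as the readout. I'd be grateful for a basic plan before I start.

NPo comes from channel openings, and resting BK channels in these cells rarely open. Angiotensin II also raises calcium, which favors opening. Together, these probably explain why it leaves activity flat when given alone. With calcium already held high, it lowers activity by some 90%.

After a baseline in saline containing 1.8 mM calcium, add 1 µM ionomycin. On the resulting plateau, add 100 nM angiotensin II, or vehicle in control cells, leaving ionomycin in. Take 1 − NPo(agonist plus ionomycin)/NPo(ionomycin) as your result, and write it up as high-calcium inhibition.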